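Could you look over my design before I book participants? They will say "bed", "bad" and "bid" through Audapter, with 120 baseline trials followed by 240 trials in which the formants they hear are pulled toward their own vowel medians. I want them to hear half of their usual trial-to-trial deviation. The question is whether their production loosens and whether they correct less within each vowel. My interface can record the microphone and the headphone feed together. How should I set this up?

Most people would enter 0.5 in heard = median + gain × (produced − median) and confirm it in the logs. That will probably attenuate too little. Natural deviations are small enough for formant estimation and filtering errors to dominate the remainder, and logged targets only repeat your request. Even gain 0 can leave roughly half the deviation, on a system that magnifies accurately.

So pilot at gain 0, and let the headphone audio decide.

1. Record both channels and extract F1 and F2 with an independent offline tracker.
2. Average each over 40–60% of the vowel and, since you study correction, over 5–30%.
3. Convert with c = 1200 × log2(F / baseline median), using offline medians for that speaker, vowel and window. Each trial's distance is D = sqrt(c1² + c2²).
4. Calculate each speaker's R = mean heard D / mean produced D. Stay near gain 0 unless R is clearly below 0.5, and measure again after any increase.
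5. Include gain 1, which should give R near 1. Inspect the tracks, because offline errors and constant offsets can also inflate R under attenuation.
6. Commit now to excluding failed manipulations, such as attenuation with R of 1 or more, but report R for everyone.

The rough half comes from mid-vowel measurements in a single implementation. Its audibility and the behavior of intermediate gains are untested, so trust your own pilot.

If movement toward the median within the vowel is unchanged, conclude only that your measured reduction did not detectably alter it. Independence from hearing would require negligible heard deviation from early in the vowel.

To see loosening, plot production in stages of about 15 trials, since block averages can hide growth over a few dozen trials. Add 95% ellipse areas to separate spread from drift. Evidence that attenuation widens spread is still only suggestive.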